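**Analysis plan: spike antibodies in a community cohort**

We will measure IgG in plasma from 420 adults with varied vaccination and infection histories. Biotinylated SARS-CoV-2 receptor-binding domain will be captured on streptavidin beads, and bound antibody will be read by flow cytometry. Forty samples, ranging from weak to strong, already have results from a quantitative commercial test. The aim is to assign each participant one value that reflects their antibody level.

**Rationale.** The main decision is whether the readout must retain curve height. Plasma samples can plateau orders of magnitude apart on beads. An individually fitted EC50 stays the same when a curve shrinks a hundredfold, so it can seriously overrate weak samples. We will therefore keep near-plateau readings as candidate measurements.

**Procedure.**

1. We will titrate the forty characterized samples through eight fourfold dilutions from 1/25, in duplicate, with antigen-free beads in every well.
2. We will overlay the curves without normalizing them to their maxima. If plateaus differ widely, we will use a height-preserving readout and will not fit a shared upper plateau. If curves share a plateau and mainly shift sideways, EC50 will remain acceptable.
3. We will subtract the antigen-free signal and calculate the area under the curve (AUC) over an identical log-dilution range for all samples. Each interval contributes the mean of its two net signals multiplied by log10(4).
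4. We will calculate log10(antigen-bead signal / antigen-free signal) at a dilution with near-maximal signal and close duplicates. We will try 1/100 first, because more concentrated plasma can add noise or suppress signal through a prozone effect.
5. Every plate will carry a titrated positive pool to track drift and allow calibration against a reference standard.
6. We will compare AUC, the single-dilution score and EC50 with the commercial results by Spearman correlation, inspecting each plot for flattening at the high end. Strong samples that converge on one bead or detector ceiling will be diluted further.
7. If the single dilution performs as well as AUC, we will use it for the remaining participants. Otherwise, we will titrate them fully.

**Limits.** Support for this approach is narrow, and the cause of unequal plateaus is unknown, so steps 2 and 6 test it on our platform. Good correlation will justify semiquantitative ranking without establishing that signal is proportional to concentration.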